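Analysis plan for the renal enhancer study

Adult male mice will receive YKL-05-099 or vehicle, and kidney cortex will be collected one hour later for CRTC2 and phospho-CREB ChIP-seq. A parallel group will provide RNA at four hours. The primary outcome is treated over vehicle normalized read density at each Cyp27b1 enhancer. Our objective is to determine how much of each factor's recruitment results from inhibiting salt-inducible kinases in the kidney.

A kidney exposed to this drug may also be exposed to extra parathyroid hormone (PTH), which can multiply enhancer phospho-CREB severalfold. The vehicle comparison cannot separate these inputs. Because published findings on the rise disagree, we will measure PTH, alongside the suppressor FGF23, at 0.5, 1, 3, 8 and 24 hours.

We will add the structurally distinct inhibitor SK-124, verifying CRTC2 recruitment and unchanged PTH, and a PTH group harvested at 30 minutes. Changes shared by the inhibitors will be classed as probably on-target. Those limited to PTH and a PTH-raising inhibitor will be classed as probably indirect.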